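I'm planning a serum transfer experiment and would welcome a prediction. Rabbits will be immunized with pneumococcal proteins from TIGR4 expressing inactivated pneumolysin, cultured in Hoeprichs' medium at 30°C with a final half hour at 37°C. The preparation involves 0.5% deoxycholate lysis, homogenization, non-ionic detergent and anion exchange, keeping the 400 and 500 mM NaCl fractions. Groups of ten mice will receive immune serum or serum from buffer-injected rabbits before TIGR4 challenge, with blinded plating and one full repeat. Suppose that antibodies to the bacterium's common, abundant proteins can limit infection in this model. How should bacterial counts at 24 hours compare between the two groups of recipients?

Deoxycholate lysis releases pneumococcal proteins, and anion exchange collects a broad mixture of them, so the rabbits should make antibodies to many common, abundant antigens. Transferred rabbit IgG persists for days in mice and works with mouse complement and phagocytes, allowing antibodies that reach their targets to promote clearance straight away.

Normal rabbit serum can itself give some protection through natural antibodies and other components. Both groups receive rabbit serum, however, so that background is shared, and the main difference is the antibody raised by immunization. The challenge strain also matches the antigen source, and you are supposing that antibodies to these proteins can limit infection.

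Mice given immune serum should therefore have lower bacterial counts at 24 hours than mice given control serum, with the same direction in the repeat. The size of the reduction will depend on antibody titre, serum volume and challenge conditions, and some bacteria may well remain. Compare log-transformed counts between the groups, accounting for the two runs.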